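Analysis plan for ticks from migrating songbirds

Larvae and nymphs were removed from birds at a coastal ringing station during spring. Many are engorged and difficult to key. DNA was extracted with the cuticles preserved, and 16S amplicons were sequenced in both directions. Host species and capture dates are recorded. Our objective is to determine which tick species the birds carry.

Names will be assigned only after the references have been checked, since a top hit can be identical, come from a complete mitogenome and still name the wrong tick.

**Coverage.** Candidates will include species from the wintering grounds and the entire flyway. We will seek multiple independent, voucher-backed 16S records for each and flag those with none. Such absences allow a misnamed hit to look unambiguous.

**Reference screening.** Queries and references will be aligned over the amplicon alone and placed in a maximum-likelihood tree with bootstrapping. A reference will qualify only if it groups with separately identified members of its species. Others will be withheld pending verification.

**Assignment.** Each tick must fall within a verified cluster. A perfect match to a single record that is distant from others of that name will trigger review of the record.

**Confirmation.** Representatives of each cluster, and all doubtful ticks, will undergo COI sequencing and examination of the cuticle. Conflicts or missing candidates will make a name provisional, and the voucher will be stored. Suspected hybrids will need nuclear data.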